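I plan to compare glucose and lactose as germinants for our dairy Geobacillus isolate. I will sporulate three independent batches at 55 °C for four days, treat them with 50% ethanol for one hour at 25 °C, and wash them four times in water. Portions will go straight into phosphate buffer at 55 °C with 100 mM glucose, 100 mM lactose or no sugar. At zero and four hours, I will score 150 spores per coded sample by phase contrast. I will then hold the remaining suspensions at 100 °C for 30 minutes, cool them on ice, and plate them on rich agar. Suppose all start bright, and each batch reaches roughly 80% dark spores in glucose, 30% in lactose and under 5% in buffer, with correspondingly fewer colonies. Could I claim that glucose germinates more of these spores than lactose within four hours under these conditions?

Phase darkening reflects water entering the spore core, so your main measurement is close to the event you want to claim. Could something other than sugar cause it? Ethanol exposure, carried-over nutrients or four hours at 55 °C might each be suspected, but the buffer sample shares all of them and stays below 5%. Four washes should also leave very little ethanol. The treatment might alter how responsive the spores are, as might omitting heat activation, but both belong to the conditions your claim specifies.

The heating at the end deserves thought because Geobacillus spores are so resistant that 100 °C can activate them, improving their recovery on agar. Colony counts therefore need not convert exactly into numbers of dormant spores. However, that step comes after the microscopy and applies to every sample, so it cannot create the difference in darkening. Germinated spores should die at that temperature, and correspondingly fewer colonies would support your scoring through a separate property, the loss of heat resistance. Multiplication is unlikely to distort the proportions, since sugar in phosphate buffer supplies no nitrogen.

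Some of the lactose response could come from traces of glucose or from hydrolysis. That would matter if you claimed that intact lactose is itself a germinant. Here it would tend to narrow the gap, and it would remain true that adding glucose germinates more spores. Lactose might also catch up later, but you have limited the statement to four hours. As for counting error, 150 spores give a 95% margin of roughly seven percentage points per sample, against a difference of fifty. Coding guards against biased scoring, and agreement across three independent batches makes one peculiar spore crop an implausible explanation.

With those results, yes, you could say with considerable confidence that 100 mM glucose germinates more of these ethanol-treated spores than 100 mM lactose within four hours at 55 °C. Run the experiment as you have designed it.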